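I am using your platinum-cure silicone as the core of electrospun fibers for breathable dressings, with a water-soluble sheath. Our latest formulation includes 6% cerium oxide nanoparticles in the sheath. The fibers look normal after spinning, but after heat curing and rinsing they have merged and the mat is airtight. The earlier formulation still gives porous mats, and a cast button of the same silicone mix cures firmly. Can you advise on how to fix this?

The most dependable fix is to spin your earlier formulation and attach the ceria after curing and rinsing, using a brief plasma treatment and a dilute dip coat. Much of the ceria in a soluble sheath is likely to wash away anyway.

Most likely, the ceria or something introduced with it is hindering the cure, so the cores flow together when you rinse off the sheath. Until then, the sheath holds their shape and they look normal. Your button shows that the silicone mix is good, but it never touched the sheath, whereas a fiber core is exposed along its entire length. Dispersants or residues containing amines, sulfur or phosphorus inhibit platinum, but even bare oxide particles may disturb curing or promote mixing of core and sheath. The mechanism is uncertain.

To check, dry films of the old and new sheath solutions, spread a very thin layer of silicone on each, and run your usual cure. Tackiness against only the new film indicates inhibition. If your ceria comes as a dispersion, include a film made with its particle-free liquid to separate additive from particle effects.

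If additives are responsible and the ceria must stay in the sheath, switch to additive-free ceria, or clean yours by dialysis or three rounds of centrifuging and redispersing. Cure promptly after spinning, starting with twice your usual time and, if the sheath tolerates it, 10 to 20 °C more. PEO melts at around 65 °C, and strongly heated PVA becomes harder to dissolve. Rinse a small offcut before committing the whole mat.

If the silicone cures on both films, examine the mat by SEM after heating but before rinsing. Fibers that have already merged suggest that aggregates are breaching the sheath and letting silicone escape. Disperse the particles better, try 2 to 3% ceria, and raise the sheath flow by about a quarter, though fibers may still fuse on rinsing at lower loadings. If the fibers are separate and cured, leftover sheath may be sealing the pores as it dries. Compare the rinse weight loss with the expected sheath mass, and use longer, warmer rinses if it falls short.

Whichever route you take, check airflow on fully rinsed mats against several ceria-free controls, then measure how much ceria the finished dressing retains and sheds.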